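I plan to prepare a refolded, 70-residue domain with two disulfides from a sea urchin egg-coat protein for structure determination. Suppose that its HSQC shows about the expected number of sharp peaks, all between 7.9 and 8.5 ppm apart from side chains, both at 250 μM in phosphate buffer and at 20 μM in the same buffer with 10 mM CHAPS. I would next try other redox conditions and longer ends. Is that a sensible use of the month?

Yes. Clustered peaks can give the wrong impression when a refolded domain has only been examined concentrated and without detergent. TGM-D1, for instance, gains many dispersed peaks at 20 μM in 10 mM CHAPS. Your supposed results already include those conditions, and the peaks remain sharp and clustered, so there is no reason to delay. Check for free thiols and disulfide-linked oligomers, screen reduced-to-oxidized glutathione ratios during refolding, and confirm that the boundaries include all four cysteines and every predicted strand. Then take forward whichever preparation gives a dispersed spectrum.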